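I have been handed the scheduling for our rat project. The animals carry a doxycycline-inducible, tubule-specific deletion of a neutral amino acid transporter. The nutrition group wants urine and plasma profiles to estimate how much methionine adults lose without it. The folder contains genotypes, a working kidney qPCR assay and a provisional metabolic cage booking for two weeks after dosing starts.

What catches my eye is the two-week gap, given that the target sits in tubular cells. Those cells are rarely replaced and can hold a stable transporter for weeks without its mRNA. I could get a convincing qPCR result with well over half the cortical protein still present, and hand over a methionine loss that is far too low. I will move the booking to week five.

My starting schedule comes from a single mouse transporter. I cannot assume it fits rats, and it is unclear how much the booster adds beyond waiting. I will check dosing with our veterinarian and take pilot kidneys at two, four and five weeks. I would not count on induction at weaning to save time.

1. I will match induction age across groups and give knockouts and control littermates 2 mg/mL doxycycline in 2% sucrose from day 0 to day 10.
2. I will dose again from day 28 to day 30.
3. By day 28, I will split both genotypes between isocaloric diets containing 18% and 40% casein. The first gives the everyday loss, while the second can expose a defect that reserve capacity covers up.
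4. On days 32–34, I will accustom the rats to the cages, offering food for 16 hours from lights-off.
5. I will collect urine on days 35–36, followed by plasma and kidneys. I want every amino acid measured, because partner exchangers can be affected too. Plasma may look normal despite heavy urinary losses.
6. In both pilot and experimental rats, I will immunoblot cortical and medullary membranes separately. Pooling could disguise persistence in cortex, where most reabsorption happens. I will also co-stain sections for B0AT1 to identify proximal tubules.
7. I will divide normalized knockout signal by normalized control signal and subtract the result from one. I want about 0.9 in cortex.

I will hold a later cage slot in case the pilot falls short of that.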